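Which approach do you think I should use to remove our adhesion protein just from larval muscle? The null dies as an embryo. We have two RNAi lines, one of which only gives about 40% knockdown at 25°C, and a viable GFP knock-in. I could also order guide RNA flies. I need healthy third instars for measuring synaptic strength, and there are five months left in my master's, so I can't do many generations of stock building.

I'd use RNAi, since it takes one cross and partial knockdown may spare larval health.

1. Cross both lines to a muscle driver such as C57, adding UAS-Dicer-2 for long hairpins. Use 25°C if knockdown suffices, otherwise 27 to 29°C. Compare against the driver with a neutral hairpin, reared alongside, because muscle Gal4 alone can shrink minis and raise quantal content. Heat can also limit this compensation, so retest release defects from 29°C at 25°C, rechecking knockdown.
2. Measure loss at the junction using one copy of your GFP knock-in, remembering that neuronal protein will remain.
3. If knockdown is weak, add one copy of the null. Start building that stock now.

Your best fallback is deGradFP, provided the GFP faces the cytoplasm, or GFP RNAi, which works on either side. Both need the knock-in homozygous or over the null, so allow two or three generations. I'd rank CRISPR last, because editing can be patchy across a muscle's many nuclei.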